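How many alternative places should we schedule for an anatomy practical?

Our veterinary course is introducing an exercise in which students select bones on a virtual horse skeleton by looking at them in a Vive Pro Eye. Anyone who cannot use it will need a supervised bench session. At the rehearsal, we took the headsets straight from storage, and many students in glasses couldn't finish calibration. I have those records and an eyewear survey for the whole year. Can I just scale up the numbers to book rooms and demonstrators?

Records like yours often arise from the way the headset goes on. A student's frames catch the light-blocking rubber at the bottom and fold it against the lenses, shutting off the tracker's infrared illumination. The horse may remain fully visible, so nobody complains. Headsets fresh from storage may also fog. Scaling up would treat these fixable failures as permanent and probably leave you with empty benches.

Repeat the rehearsal first. Run the headsets until both their lenses and the students' glasses remain clear during wear. Have demonstrators turn the flaps down at every fitting and verify that the frames leave them there. If calibration fails, remove the headset, look for displaced flaps or mist, and try again. Students who still fail can try their own contacts. Most should manage, but the share these steps rescue is not established, so use your new tally.

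Then check that they can select the intended bones. Gaze through glasses stays less accurate and less steady, so you may need larger selection regions. Base your bookings on the students who still cannot calibrate or select reliably.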